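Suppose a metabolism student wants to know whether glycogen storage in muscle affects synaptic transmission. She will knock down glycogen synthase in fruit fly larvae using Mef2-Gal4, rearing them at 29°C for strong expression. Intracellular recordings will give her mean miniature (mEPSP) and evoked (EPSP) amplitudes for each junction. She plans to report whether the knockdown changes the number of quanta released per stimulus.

**Question 1. Which groups does she need, and which is the baseline?**

She should rear four groups at the same temperature: wild type, the heterozygous driver with a neutral hairpin, the RNAi transgene alone, and the knockdown. She checks transgene-only larvae against wild type, compares the driver with wild type to measure any offset, and tests the knockdown against the driver.

Wild type alone falls short because muscle driver larvae can already differ from it. With MHC-Gal4, at muscle 6 in 0.5 mM calcium, minis are about a quarter smaller and quantal content a third higher after 25°C rearing. At 30°C, minis are 35–40% smaller and quantal content about 50% higher. EPSPs stay nearly normal. This isn't established for Mef2-Gal4, so she must measure her own offset.

**Question 2. If knockdown quantal content matches wild type but is below the driver's, is the result negative?**

No. Requiring a difference from both controls can throw away a real effect. Quantal content is mean EPSP divided by mean mEPSP, so it looks normal when both amplitudes shrink in proportion. She must read all three measures. If minis fall below the driver's, full compensation would keep the EPSP unchanged. If minis match the driver's and quantal content drops, either lost compensation or reduced baseline release could be responsible.

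**Question 3. What must she do before claiming that compensation needs this enzyme?**

She should repeat at 25°C and verify knockdown, since cooling weakens Gal4 activity. Compensation for a dominant-negative glutamate receptor is complete at 25°C, partial at 29°C and absent at 30°C. Whether RNAi larvae behave similarly is unknown. Persistence would argue against heat, while recovery could mean less heat or less knockdown. She should make the claim only if the defect holds against the driver, and the same receptor impairment alone is compensated at that temperature.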